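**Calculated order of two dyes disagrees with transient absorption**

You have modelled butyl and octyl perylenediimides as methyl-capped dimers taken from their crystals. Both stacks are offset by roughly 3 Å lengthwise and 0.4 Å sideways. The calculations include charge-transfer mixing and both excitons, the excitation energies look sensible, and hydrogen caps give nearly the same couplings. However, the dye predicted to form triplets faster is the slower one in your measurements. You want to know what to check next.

**Possible cause.** Trimming may have removed atoms that affect the coupling. At these offsets, chain hydrogens can sit beside carbons carrying the neighbour's active orbitals. Hydrogen and methyl caps omit the same contacts, so their agreement does not establish convergence. Good excitation energies do not establish it either. The coupling can be wrong by up to about twofold, which means about fourfold in rate.

**Remedy.**

1. Restore the crystal chains and locate atoms close to the partner's π core.
2. Cut beyond those atoms, leaving at least ethyl in its crystal orientation. Do not move the cores.
3. Recompute the couplings for both excitons with charge-transfer mixing.
4. For each dye, run the shortened and complete molecules at the same inexpensive level. Extend the cap until their couplings agree.
5. Accept an order only when the difference clearly exceeds the leftover truncation error.

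**Cautions.** Do not rescale the old values, because the error can have either sign. The contact explanation is inferred from a few computed geometries, so rely on step 4. If the mismatch persists, examine the fission energies with dynamic correlation included.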